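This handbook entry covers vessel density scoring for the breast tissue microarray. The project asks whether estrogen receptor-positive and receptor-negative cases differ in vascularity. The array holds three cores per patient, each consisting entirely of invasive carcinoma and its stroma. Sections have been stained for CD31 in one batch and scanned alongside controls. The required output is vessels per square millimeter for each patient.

CD31 can undercount vessels when a comparison includes normal lobules, where most capillaries may show CD36 without detectable CD31 or von Willebrand factor. Such work, including work on in situ lesions, calls for counting validated vessels with either CD31 or CD36. These cores contain only invasive carcinoma, whose vessels are generally CD31-positive and lack CD36, so use routine CD31 scoring.

1. Set the threshold against the no-primary control, so that background is not counted.
2. Confirm during ordinary slide review that small vessels containing red cells are stained in both groups. Reports of marker coverage vary between laboratories, so your own slides are the best check.
3. Exclude folds and necrosis, because they distort both signal and area.
4. Count each distinct CD31-positive vascular profile once, blinded to receptor status to prevent bias. Reject plasma cells by morphology, since they can also stain.
5. Divide each patient's total count by their total evaluable area, then compare groups. Use one value per patient, because cores from the same tumor are not independent.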